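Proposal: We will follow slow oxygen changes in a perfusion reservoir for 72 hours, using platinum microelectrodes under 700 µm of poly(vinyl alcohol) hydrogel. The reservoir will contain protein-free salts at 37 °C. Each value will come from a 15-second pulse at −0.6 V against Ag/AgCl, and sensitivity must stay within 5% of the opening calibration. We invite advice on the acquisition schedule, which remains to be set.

Review: One calibration must here survive three days of active interrogation. If each interrogation leaves even a slight permanent mark on a probe, the calibration wears out with use, and collecting more points makes the later ones less accurate.

A related sensor, platinum under thick pHEMA gel, gains roughly 65% in current magnitude per day with pulses 2 minutes apart, and around 3% with pulses an hour apart. The suggested explanation, attack on the polymer by oxygen reduction intermediates, is unconfirmed. Your gel, potential and pulse length differ, so neither the size nor the direction is assured. If yours behaves similarly, however, a steady reservoir would appear to gain oxygen.

Please derive the schedule from a pulse budget, because allowing time for oxygen replenishment does not guarantee stability. The minimum interval is kT/E, where k is percentage drift per pulse, T is duration and E is tolerable percentage drift. Provisionally borrowing k = 0.1 from pHEMA gives 0.1 × 4,320 / 5, or 86 minutes, so try 90.

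Then measure your own k. Run at least three sensors at 90 minutes and three others hourly, for 72 hours at constant oxygen and temperature, without protein. Regress current magnitude against time and calculate k as 100 × slope × interval / initial magnitude. If the groups give similar values, put that k into the formula and adopt an interval at least that long.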